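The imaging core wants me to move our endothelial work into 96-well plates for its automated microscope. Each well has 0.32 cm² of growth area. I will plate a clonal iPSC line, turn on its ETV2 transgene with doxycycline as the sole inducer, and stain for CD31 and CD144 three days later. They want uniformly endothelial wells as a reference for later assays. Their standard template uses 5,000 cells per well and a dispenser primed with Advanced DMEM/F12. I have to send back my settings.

Smaller wells and a different readout do not change what the cells need, so both template settings have to go.

The dispenser matters most. Advanced DMEM/F12 is sold as a basal medium, but it includes insulin, which reduces conversion by ETV2 alone. I could end up photographing wells in which only a third or so of the cells are endothelial. Plain DMEM/F12 should give nearly all of them. However, the population shrinks in plain medium, so 5,000 cells would never fill a well.

The working range is 100,000–300,000 cells/cm², equivalent to roughly 1–3 million in a six-well well. Multiplying by 0.32 cm² gives 32,000–96,000. These are the settings I will send.

1. Coat with Matrigel and dispense about 64,000 single cells per well in mTeSR with 10 µM Y-27632.
2. Image after 24 hours, and proceed only if coverage is nearly complete.
3. Flush the dispenser lines with plain DMEM/F12. Rinse the wells gently and thoroughly, since leftover mTeSR also carries insulin.
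4. Add plain DMEM/F12 with 1 µg/mL doxycycline. Leave out serum, growth factors, ITS and standard B-27.
5. Exchange this for fresh medium of the same composition at 24 and 48 hours.
6. Fix and stain at 72 hours, including uninduced control wells. Look for continuous cobblestone morphology, and flag aggregates as possibly unconverted cells.

Crowded aggregates are hard to count in images, so I will also lift spare wells with Accutase for flow cytometry, aiming for more than 95% CD31+CD144+. If they fall short, I will check the formulation and starting coverage first.

My cell numbers are only scaled by area. Before fixing acceptance limits, I will try 32,000, 64,000 and 96,000 per well on three separate occasions. I will also tell the core that uniform staining does not demonstrate mature endothelial function.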